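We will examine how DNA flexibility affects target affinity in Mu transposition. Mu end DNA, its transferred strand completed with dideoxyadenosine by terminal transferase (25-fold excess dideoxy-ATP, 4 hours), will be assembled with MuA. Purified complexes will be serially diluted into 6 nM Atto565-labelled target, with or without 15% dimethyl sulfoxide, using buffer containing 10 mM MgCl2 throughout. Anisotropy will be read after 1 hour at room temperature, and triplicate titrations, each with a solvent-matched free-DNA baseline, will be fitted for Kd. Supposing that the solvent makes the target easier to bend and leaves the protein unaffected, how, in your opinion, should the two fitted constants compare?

The comparison depends first on whether anisotropy reports reversible binding. Magnesium supports MuA catalysis, so an hour at room temperature could in principle allow covalent joining to the target, making the fitted constant a measure of reaction yield. However, strand transfer uses the terminal 3′ hydroxyl of the transferred strand as its nucleophile, and dideoxyadenosine removes exactly that group. Target cleavage and joining are a single transesterification, so blocking it does not leave a separate nicking step running. Attack by water is conceivable, but would need to consume an appreciable fraction of the target within an hour, which is unlikely for such a side reaction.

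Incomplete blocking deserves consideration because the complexes will be in excess over target through much of the titration, magnifying any reactive minority. Four hours with a 25-fold nucleotide excess should nevertheless take addition close to completion. Any strands that escape also lack the terminal adenosine, leaving their hydroxyl one nucleotide short of the proper position and making them poor donors. Magnesium can therefore support the normal binding geometry without appreciable product formation.

Dimethyl sulfoxide also raises viscosity and may alter the dye's behaviour, shifting anisotropy independently of binding. The solvent-matched baselines account for this in the free DNA, and fitting each curve's plateau separately accounts for it in the complex. These effects should mainly change the endpoints rather than the midpoint.

The fitted Kd should be lower with 15% dimethyl sulfoxide, meaning tighter binding. The transpososome holds its target in a sharply bent conformation, and the cost of that bend is paid from the binding energy. Making the DNA more flexible reduces this cost. The size of the shift cannot be predicted from the information given, but each saving of roughly 1.4 kcal/mol would lower Kd tenfold. If Kd approaches the 6 nM target concentration, the fit should use the quadratic binding equation.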